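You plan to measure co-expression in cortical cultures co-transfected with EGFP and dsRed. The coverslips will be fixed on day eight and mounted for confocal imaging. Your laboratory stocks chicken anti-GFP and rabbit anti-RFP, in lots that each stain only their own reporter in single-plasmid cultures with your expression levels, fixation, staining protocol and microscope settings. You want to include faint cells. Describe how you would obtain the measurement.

Faint cells call for immunostaining, which means inferring two proteins from two probes. This overstates coincidence if either probe binds the other's target. Some rabbit anti-RFP antibodies do bind EGFP, so that EGFP-only cells appear double-positive while dsRed-only cells look normal, and extensive overlap then proves little.

For that to happen, the particular antibody must stain cells containing EGFP alone. These lots do not, under the very conditions to be used, so the concern is already excluded. I would stain with both stock antibodies by the established protocol, image at the established settings, and apply the usual thresholds. I would then divide the number of double-positive cells by the number of green cells and report this as the co-expressing fraction.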